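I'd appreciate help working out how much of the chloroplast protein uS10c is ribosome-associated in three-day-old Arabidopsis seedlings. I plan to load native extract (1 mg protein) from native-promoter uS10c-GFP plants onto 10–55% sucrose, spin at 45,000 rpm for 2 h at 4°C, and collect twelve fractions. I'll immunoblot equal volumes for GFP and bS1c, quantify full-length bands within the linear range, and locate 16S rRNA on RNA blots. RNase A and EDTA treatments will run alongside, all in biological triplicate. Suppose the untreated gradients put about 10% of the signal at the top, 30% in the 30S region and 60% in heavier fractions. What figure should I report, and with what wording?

The 30S and heavier fractions both count, since uS10c is a small-subunit protein. Could GFP distort this? It adds only 27 kDa to a particle of roughly 1 MDa, too little to shift it appreciably. Impaired incorporation would leave more protein at the top, where you have just 10%. Your RNase and EDTA gradients will distinguish ribosomes from aggregates, as the heavy signal should move towards monosomes and subunits, respectively.

With those shifts and matching bS1c and 16S profiles, report about 90%, adding the replicate standard deviation: "Approximately 90% of full-length uS10c-GFP co-sedimented with chloroplast ribosomal particles, with 30% in the 30S region and 60% in heavier fractions."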